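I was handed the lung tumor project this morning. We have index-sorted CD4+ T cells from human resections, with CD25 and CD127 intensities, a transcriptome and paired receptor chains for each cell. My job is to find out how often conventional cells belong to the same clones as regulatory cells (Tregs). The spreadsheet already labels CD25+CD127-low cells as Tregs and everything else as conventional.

I need to pull the CD25+CD127+ cells out of that conventional column. In breast tumors they can resemble activated Tregs and carry Treg clones, so calling them conventional can exaggerate sharing between lineages. I cannot assume lung behaves likewise.

Within each tumor, I'll compare their FOXP3, CCR8, LAYN and CTLA4 with both Tregs and CD25-negative cells. High CD40LG, TCF7 and ANXA1 without that program would support the existing label. Then I'll count shared clones for all three pairings. If sharing mostly involves Treg-like double-positive cells, I won't report it as conventional.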